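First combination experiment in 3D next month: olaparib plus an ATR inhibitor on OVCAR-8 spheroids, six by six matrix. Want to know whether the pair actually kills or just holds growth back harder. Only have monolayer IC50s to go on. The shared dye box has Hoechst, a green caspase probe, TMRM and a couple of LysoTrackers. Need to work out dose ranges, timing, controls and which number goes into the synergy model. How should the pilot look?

Run single agents first, spanning 0.1 to 30 times each monolayer IC50. Then build the matrix from zero plus five threefold steps around each spheroid EC50, in triplicate.

Seed about 1,000 cells per well, dose on day three and treat for six days, since olaparib needs several divisions. Refresh halfway. Include matched DMSO, 1 µM staurosporine and probe-free wells.

Image brightfield and the caspase probe before dosing, then daily. Add Hoechst and TMRM only at the endpoint. If either LysoTracker is Deep Red, add 20 nM for the last eight hours, since its total fluorescence tends to track viable tissue. Validate it against ATP, as six days may let senescence distort it. Shrinkage below baseline with rising caspase signal and TMRM loss indicates killing, while stable size without those changes suggests arrest.

Feed endpoint volume, as percentage inhibition relative to vehicle, into Bliss, with Loewe as a cross-check. If disintegration inflates size, use validated Deep Red totals. Judge killing separately, because stronger arrest can also score as synergy.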